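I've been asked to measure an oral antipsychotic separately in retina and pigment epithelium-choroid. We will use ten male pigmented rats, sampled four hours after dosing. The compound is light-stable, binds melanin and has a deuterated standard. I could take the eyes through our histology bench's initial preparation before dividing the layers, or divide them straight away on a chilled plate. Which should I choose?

The choice turns on whether a helpful preparation would erase what I measure. It's easy to assume so, but killing a tissue and removing a molecule are different events, and physically retained signals often persist. Short DNA, for instance, stays with mildly fixed p53 protein through a detergent gel that ought to part them. Nobody knows how it is held.

Here I'd be expecting formalin to wash out drug as detergent should wash off DNA. Acting on that fear leaves me peeling soft retina with pigment stuck to it. If the pigmented layer is fifty times richer, 2% contamination about doubles my retinal figure, and I'd overstate delivery.

I'll take the histology route, kept short. Brief fixation gives cleaner layers, and pigmented eyes keep roughly their fresh drug concentrations, though the reason is unknown and few drugs have been examined. After drawing any fluids with the eye in place, I'll give it 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. Less leaves it soft, and more makes it brittle. To check my compound, I'll fix one eye per pilot rat, leave the other fresh, and compare their unseparated posterior layers.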